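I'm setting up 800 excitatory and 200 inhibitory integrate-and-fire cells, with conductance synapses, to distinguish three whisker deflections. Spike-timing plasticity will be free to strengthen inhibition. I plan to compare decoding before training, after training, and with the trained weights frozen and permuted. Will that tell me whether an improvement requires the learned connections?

No. Permuted networks can fall to chance even when stronger inhibition alone supplies nearly all the improvement.

Calculate g, inhibitory over excitatory strength, before and after training. For each strength, multiply mean peak conductance (including weights), decay time and the absolute rest-to-reversal voltage difference. Then generate fresh weights from your initial distribution, scaling inhibition by final g/initial g, with learning off. Give this control and your initial and trained networks the same deflections, fit separate decoders, and score held-out trials over several seeds. Don't credit learned connections with any gain the control reproduces.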